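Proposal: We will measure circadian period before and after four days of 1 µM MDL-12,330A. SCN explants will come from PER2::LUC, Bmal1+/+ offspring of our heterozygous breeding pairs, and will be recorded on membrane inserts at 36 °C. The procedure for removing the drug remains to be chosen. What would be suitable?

Review: Recovery from days of inhibition calls for care when a rhythm depends wholly on coupling, because removing the inhibitor may not restart it. Bmal1-null explants usually need a second washout of this drug, and otherwise look lastingly suppressed. The cause is unknown, but the delay is seen in tissue lacking cellular clocks. Your animals have two working copies of Bmal1, and wild-type explants recover immediately after this treatment.

An ordinary single washout is therefore suitable. Lift each insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it, record for about a week, and compare the period with that slice's baseline.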